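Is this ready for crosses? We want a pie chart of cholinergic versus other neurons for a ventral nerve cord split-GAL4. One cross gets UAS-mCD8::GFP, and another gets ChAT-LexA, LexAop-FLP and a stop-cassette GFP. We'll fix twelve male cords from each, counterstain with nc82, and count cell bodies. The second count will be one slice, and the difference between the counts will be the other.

Best answer: One of your slices is never observed. It comes from subtracting across two differently labelled sets of animals. Such a subtraction removes one member of the total for every item in the second set, including items that were never in the total.

Each cell unique to your flip-out would therefore enlarge the cholinergic slice and erase a real neuron from "other". A mixed population could look almost purely cholinergic, and nothing would seem odd unless the difference went negative.

These intersections can apparently label many neurons beyond the counted parent. The evidence is limited and the cause unsettled, so revise the plan to test your line. Add Gad1 and VGlut intersections, count everything under matched conditions, and compare their sum, including ChAT, with the parent. Stain the intersections for GABA to assess purity and overlap. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Even a matching sum won't license the pie, because missed cells can cancel extra ones.

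Draw the chart from ChAT in situ hybridisation in parent cords, scoring each GFP cell as positive or negative. If that isn't feasible, plot separate counts labelled by genotype, with spread and sample size, and omit the "other" category.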